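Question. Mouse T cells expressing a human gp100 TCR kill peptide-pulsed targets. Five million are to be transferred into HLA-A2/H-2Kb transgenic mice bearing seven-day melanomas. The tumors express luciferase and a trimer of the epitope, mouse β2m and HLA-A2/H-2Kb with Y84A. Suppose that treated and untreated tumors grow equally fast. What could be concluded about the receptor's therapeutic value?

Model answer. The receptor was validated on one form of antigen and tested on another, which adapts a conventional construct to a chimeric molecule. Adaptations of that kind can lose activity, so a negative result may reflect the target alone.

Here, mouse β2m combined with Y84A, or with a disulfide trap, can leave the trimer unable to stimulate a functional TCR. The explanation is unknown. Equal growth therefore cannot show that the receptor lacks value, and reading it so could discard a good candidate.

The tumor should be remade with the best-supported trimer, containing human β2m, native Y84 and H74L, although which feature restores recognition is undetermined. Confirm surface expression by human β2m staining, show specific killing against an irrelevant-epitope control, and check that the line grows like its parent before repeating the transfer.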